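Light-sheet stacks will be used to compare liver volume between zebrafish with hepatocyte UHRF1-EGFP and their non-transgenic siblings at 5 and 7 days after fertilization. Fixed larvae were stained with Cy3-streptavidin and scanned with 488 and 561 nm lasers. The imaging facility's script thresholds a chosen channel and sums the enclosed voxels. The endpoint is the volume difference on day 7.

Thresholding Cy3 everywhere could assign zero volume to existing livers, because UHRF1 hepatocytes lose streptavidin staining by day 7 while siblings retain it. We will segment transgenics on EGFP and siblings on Cy3, provided the channels agree in day 5 transgenics. For those larvae, we will calculate d = ln(EGFP volume / Cy3 volume), requiring no size trend and a confidence interval for exp(mean d) near one relative to the effect sought. Disagreement will send us to histology. Because day 7 agreement is assumed, we will verify several older livers anatomically.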